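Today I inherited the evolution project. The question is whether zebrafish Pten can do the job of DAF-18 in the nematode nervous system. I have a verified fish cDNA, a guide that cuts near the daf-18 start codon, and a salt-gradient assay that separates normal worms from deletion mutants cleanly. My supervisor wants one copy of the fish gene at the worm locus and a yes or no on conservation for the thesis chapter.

Most people would drop the cDNA between the daf-18 promoter and its own 3′ UTR. I could trust a yes from that strain, but a no would settle nothing. Human PTEN in that position can make full-length mRNA and still behave as a null, even though a single copy works in another layout.

I will borrow that layout whole: native promoter, GFP::T2A, the fish coding sequence in frame with its stop, unc-54 3′ UTR, and the floxed neomycin and pharyngeal GFP cassette retained behind it. It may simply yield more protein. That is unproven, and I have no evidence for the fish gene, so I need controls.

I will make a null with the same guide and arms, then assay it with wild type and the fish line on one day. Each plate gives (salt − control)/(salt + control) from the zone counts. A gain well beyond plate scatter means yes. Otherwise I will overexpress the cDNA from an array in the relevant neurons, since rescue there would point to my expression design.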